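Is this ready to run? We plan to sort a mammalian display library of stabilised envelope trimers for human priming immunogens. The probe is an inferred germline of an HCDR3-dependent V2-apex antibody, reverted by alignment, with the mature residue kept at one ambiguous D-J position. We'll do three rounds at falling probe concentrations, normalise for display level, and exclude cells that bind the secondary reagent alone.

Best answer: People will warn you about enriching binders to the secondary, but your exclusion step handles that. The larger issue is that you're optimising against one example of a variable target. Selection rewards whatever works on that example, including features that are rare elsewhere.

Your probe's junction residue comes from one donor's matured antibody, and future recipients will have rearranged their own. It may make binding easier, so three rounds could enrich trimers that depend on it.

Before sorting, find out what people usually have there. Query deep heavy-chain repertoires from several unexposed donors for long HCDR3s with the same D-J stretch and spacing, using a wildcard at that site. Collapse each donor's clonotypes to single counts, and make the probe with the most frequent residue, which may be neither the mature nor the D-encoded one. Accept it even if binding drops. Since it is still only one junction, plan to test your hits against diverse natural junctions too.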